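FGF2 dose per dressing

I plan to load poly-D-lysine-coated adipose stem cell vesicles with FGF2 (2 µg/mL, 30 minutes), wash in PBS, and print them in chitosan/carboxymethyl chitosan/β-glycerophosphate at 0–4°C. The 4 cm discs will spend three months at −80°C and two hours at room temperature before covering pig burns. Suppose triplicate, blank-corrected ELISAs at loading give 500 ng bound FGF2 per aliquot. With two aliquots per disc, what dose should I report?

Let's follow one FGF2 molecule. It spends 30 minutes meeting coated vesicles, and either binds or leaves with the PBS wash. Our ELISA figure is for bound protein, so we work from 500 ng per aliquot, and the 2 µg/mL in the loading solution doesn't enter the sum. Our molecule then goes into a near-neutral gel and is printed at 0–4°C, which is gentle treatment.

Next it freezes, and we should ask whether that changes the dose. Ice can rupture or aggregate vesicles and coarsen the gel's pores. But if its vesicle breaks, our molecule is still in the disc, and the whole disc goes onto the wound. Its release rate may change, but to alter the amount we would need to lose material, for instance by discarding a substantial volume of thaw fluid. During the three months at −80°C, it is essentially immobile and degradation is very slow.

Then it thaws once and waits for two hours at room temperature. Could it unfold? FGF2 is fragile, but its familiar rapid decay occurs over hours to a day in solution at 37°C. Here it is cooler, held in a matrix, and spends part of the wait still warming up. Some activity may go, but a loss large enough to make the loading figure misleading is unlikely. Its harshest stretch will be on the warm, protease-rich burn, after the dose has been applied.

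So we multiply 500 ng by two and report 1 µg of FGF2 per disc, described as the nominal dose based on ELISA at loading. If 4 cm is the diameter, that is about 80 ng/cm² over 12.6 cm². We state the storage and thawing conditions alongside it, and make no correction for them.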